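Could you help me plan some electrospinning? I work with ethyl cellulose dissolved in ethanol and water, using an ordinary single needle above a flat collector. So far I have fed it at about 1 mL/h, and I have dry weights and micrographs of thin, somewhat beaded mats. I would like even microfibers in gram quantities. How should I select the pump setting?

Plan to reach 100–150 mL/h. Tuning around your present setting misses this range, because clogging and instability increase near 10 mL/h and look like an upper limit. Much faster feeding can restore a steady jet, with the cone drawn back inside the needle. You can then get porous, bead-free fibers that are more even than your current ones. The flow probably outruns drying at the tip.

Use 20% polymer of about 10 mPa·s grade in 8:2 ethanol/water by weight, with a 22 G needle, 15 kV and a 20 cm drop. Work in a fume hood, ground the collector and make sure the pump tolerates the pressure.

Test 1, 10, 30, 60, 100 and 150 mL/h without quitting early. Vacuum-dry and weigh a ten-minute sample from each, then inspect it by electron microscopy. Keep the highest setting that reliably jets steadily and leaves separate, unbeaded fibers.

Support for this window is limited to one recipe and setup, so screen again whenever yours changes. Expect weaker mats, and avoid this route for nanofibers or solid fibers.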